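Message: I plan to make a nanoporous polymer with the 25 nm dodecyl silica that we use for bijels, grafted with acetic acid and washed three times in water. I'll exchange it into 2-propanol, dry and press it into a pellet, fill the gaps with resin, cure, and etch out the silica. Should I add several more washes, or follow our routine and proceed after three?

Reply: You are changing solvent after a limited rinse, and particles can bring along a charge state set by the water they left. This matters in surfactant-free solvent-transfer bijels. Three washes leave the silica near pH 3, and raising it to 7–8 before the alcohol gives roughly tenfold finer domains, by an unknown mechanism.

For that effect to appear, though, two liquids must be separating while particles arrest their domains. Your pellet has no such liquids. Its pores will be casts of solid grains already pressed into contact, so there are no growing domains to refine.

Take your second option. Stop at three washes, exchange into 2-propanol, and dry the powder thoroughly before pressing and filling it as planned.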